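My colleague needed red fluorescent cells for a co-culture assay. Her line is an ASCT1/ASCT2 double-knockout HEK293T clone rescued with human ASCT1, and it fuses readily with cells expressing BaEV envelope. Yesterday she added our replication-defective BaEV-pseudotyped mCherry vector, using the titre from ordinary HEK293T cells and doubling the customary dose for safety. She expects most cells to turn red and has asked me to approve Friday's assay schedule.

Expecting mostly red cells probably overstates her yield by several hundredfold. Her titre reflects ASCT2, whereas human ASCT1 alone gives an effective BaEV titre at least about a thousand times lower. Good fusion does not predict vector entry, and doubling the dose will probably still leave under one percent labelled.

I would hold the schedule until she has measured the positive fraction by flow cytometry, subtracting background from identically treated, unrescued knockout cells. Since she only needs colour, she should switch to a VSV-G vector or, for a short co-culture, a tracking dye.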